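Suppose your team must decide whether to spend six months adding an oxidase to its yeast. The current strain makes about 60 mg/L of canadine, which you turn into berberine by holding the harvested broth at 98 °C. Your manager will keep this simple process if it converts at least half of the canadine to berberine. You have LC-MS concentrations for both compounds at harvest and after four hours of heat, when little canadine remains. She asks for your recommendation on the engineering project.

The customary calculation takes the yield once the substrate is nearly gone and compares it with the target, which wrongly assumes that berberine has finished forming. Canadine must give up four electrons, yet its peak disappears at the first chemical step. The material apparently lingers in partly oxidized forms, and berberine at 36 hours can be about four times the four-hour amount. You could spend six months replacing a process that needed another day or so.

Before advising her, put replicate capped aliquots with matching headspace on the heat. Analyze them at 0, 4, 12, 24, 36 and 48 hours, and go longer if berberine is still climbing beyond replicate error. Take the plateau concentration, subtract the berberine present at harvest, and divide by the harvest canadine, using molar units. That is the number to compare with one half.

Could you just count consumed canadine as future berberine? No, because some may never arrive. Net yields span roughly a third to four fifths, for reasons still untested, and her threshold lies inside that range.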